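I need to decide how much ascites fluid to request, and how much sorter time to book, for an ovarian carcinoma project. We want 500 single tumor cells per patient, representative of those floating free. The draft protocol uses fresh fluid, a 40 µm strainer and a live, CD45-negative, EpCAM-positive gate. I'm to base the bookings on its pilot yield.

That yield assumes that everything bearing one host marker is a host cell. Lineage labels are less exclusive than their names suggest, especially in settings where they were never checked. I remember that anti-CD4, given to mice to remove helper T cells, can slow a myeloma, probably because the tumor has CD4 itself.

If CD45 is shared like that here, I'd request too much fluid and still omit a whole class of tumor cells. Sorting for longer wouldn't make the sample representative.

In blood, a CD45-negative gate does lose genuine carcinoma cells, which possibly get the protein from leukocyte vesicles. For ascites I can only suspect it, so the pilot must look. I'll flag leukocytes with pooled CD3, CD14, CD16, CD19, CD20 and CD56, dropping any marker this tumor expresses, and let CD45 merely subdivide the EpCAM-positive cells. As tumor cells in blood can also carry CD3, CD14 or CD16, I'll save lineage-positive, EpCAM-positive events separately. Imaging should expose doublets, and true tumor cells should show copy-number changes absent from the patient's leukocytes. I'll then set volumes and bookings to sample every verified subset in proportion.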